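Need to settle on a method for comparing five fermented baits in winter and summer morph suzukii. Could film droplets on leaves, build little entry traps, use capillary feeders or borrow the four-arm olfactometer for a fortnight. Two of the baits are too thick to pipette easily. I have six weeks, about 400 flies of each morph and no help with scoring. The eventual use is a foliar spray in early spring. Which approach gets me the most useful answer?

I'd use droplets on leaves, but score dye uptake or mortality instead of filming. A foliar bait has to be found and eaten as a drying deposit, and this tests both, copes with thick products and leaves you no video backlog. Capillary feeders will clog, while traps and the olfactometer measure only attraction to odour.

Spend the first week piloting with about 40 flies of each morph. Put a sprig of unsprayed foliage in a ventilated cage with a water wick and five dabs of roughly 10 mg, containing about 1% blue food dye. Use the intended spray dilution, which may solve your pipetting problem, or dispense from a syringe and check by weight. Fast the flies overnight with water, expose them for two to four hours, then freeze them and count blue guts when convenient. Squash them on filter paper, as dye is harder to see in dark winter morphs. Adjust the exposure so that about half feed on a middling bait.

In weeks two to four, run the five baits and a sucrose control, with six cages of seven flies per treatment and morph. That uses 252 of each morph and should reveal large differences, though it won't separate close rivals. Run one complete set per test day, treat the cage as the replicate, and keep age and sex ratio consistent. Test both morphs at about 15 °C after the same acclimation, since a ranking from a warm room may not hold in spring, and give most weight to winter morph females, your main target.

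Use the remaining hundred or so of each morph in week five on the best two baits, mixed with the intended insecticide and aged on leaves for three days. Compare them with insecticide alone and untreated leaves, provide alternative food, and count deaths at 24 and 48 hours. That leaves a week spare.

Entry traps would be the better choice only if you later want a monitoring lure, and I'd pass on the olfactometer.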